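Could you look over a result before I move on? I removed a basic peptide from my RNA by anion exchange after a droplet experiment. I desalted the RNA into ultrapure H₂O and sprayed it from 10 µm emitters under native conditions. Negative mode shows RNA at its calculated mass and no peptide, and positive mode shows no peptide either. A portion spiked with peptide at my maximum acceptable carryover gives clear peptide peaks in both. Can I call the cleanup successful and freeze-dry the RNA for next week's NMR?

Yes, you can read these spectra at face value. An RNA-only spectrum is misleading when the sprayed solution contains D₂O, which can suppress peptide signals in negative mode, probably through sodium adduction, while leaving RNA largely untouched. You sprayed from H₂O, so that cause is absent, and there is no reason to run a solvent series or change emitters.

Your spike answers the ordinary concern, which is whether the instrument could see a relevant amount of peptide against this RNA background. I would finish in the usual way.

1. Save the spiked and unspiked spectra together, marking the peptide's expected charge states.
2. Look at the positions expected for RNA with one peptide bound, to confirm that none is travelling as a complex.
3. Measure the RNA concentration from its absorbance at 260 nm.
4. Record the peptide as not detected, stating the spike concentration as the level you demonstrably could see.

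Provided that no complex is present, go ahead and freeze-dry the RNA.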